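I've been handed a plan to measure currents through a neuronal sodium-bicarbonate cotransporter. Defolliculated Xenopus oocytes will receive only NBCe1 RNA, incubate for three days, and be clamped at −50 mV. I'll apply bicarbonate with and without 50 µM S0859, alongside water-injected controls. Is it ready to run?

I'm subtracting under a single drug, so anything else it alters could enter my answer. Repeated iodide treatment to remove peroxide from flower buds also raises superoxide, for unknown reasons, leaving two explanations for altered petal cells.

Such ambiguity needs a second process that is present and feeds the measurement. In neuronal cultures there is one: this dose of S0859 can eliminate postsynaptic GABA-A responses in minutes, sparing glutamatergic currents, so changed activity there doesn't establish transporter involvement.

But oocytes have no functional GABA-A receptors of their own, and I'm supplying no subunits. There is no such current to lose. I'll run the plan as written and report the fraction of bicarbonate-evoked current that S0859 inhibits.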